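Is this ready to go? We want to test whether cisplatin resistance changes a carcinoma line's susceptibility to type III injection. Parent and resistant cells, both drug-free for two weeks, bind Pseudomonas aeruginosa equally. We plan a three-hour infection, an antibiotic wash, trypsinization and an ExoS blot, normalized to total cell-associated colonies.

Best answer: Leftover cisplatin harming the bacteria is the obvious worry, but two drug-free weeks deal with that. I'd look instead at your readout, which collects everything in a broad category and calls it one thing. Such sums run high, and can change when the intended component hasn't. In grass pots, a shift in total "plant pathogen" DNA can come from a single fungus that probably attacks the moss instead.

Your category is "protected from trypsin", and it includes ExoS contained in or released by internalized bacteria. If the resistant cells take up fewer, you could wrongly conclude that they resist injection too.

Even with this largely extracellular organism, equal binding can hide severalfold differences in uptake, and the band can mirror them. That rests on limited correlations, so check your own cells. Replace the pooled colony count with separate inside and outside counts on identically infected slides. Stain once before permeabilizing and again afterwards in another colour; bacteria with only the second colour are internal. Score about 150 cells per line across independent experiments. If the band ratio resembles the internal ratio, leave the injection question open.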